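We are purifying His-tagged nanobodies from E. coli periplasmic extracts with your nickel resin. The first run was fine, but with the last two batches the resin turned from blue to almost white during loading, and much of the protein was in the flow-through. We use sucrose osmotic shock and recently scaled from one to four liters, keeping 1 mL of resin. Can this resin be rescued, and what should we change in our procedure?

Yes, the resin can almost certainly be rescued. Turning white means it has lost its nickel, most likely to EDTA in your shock buffer, and scaling up quadrupled that exposure.

Wash with five column volumes each of 50 mM EDTA at pH 8, water, 100 mM nickel sulfate, water again, and binding buffer. The blue should return.

Next time, dialyze the extract into 20 mM Tris, 300 mM NaCl, pH 8, before loading. A quicker option is adding magnesium chloride to about 5 mM, in excess of the EDTA, although dialysis is more reliable. An EDTA-tolerant resin avoids either step. Increase to 3 to 4 mL of resin if you expect more than about 20 mg of protein.

Keep your flow-through, since you can dialyze and reload it to recover the nanobody.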